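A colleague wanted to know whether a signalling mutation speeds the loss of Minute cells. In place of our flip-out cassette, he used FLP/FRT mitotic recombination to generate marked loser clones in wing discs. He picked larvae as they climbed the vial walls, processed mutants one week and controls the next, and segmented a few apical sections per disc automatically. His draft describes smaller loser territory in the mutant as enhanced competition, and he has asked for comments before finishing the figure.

The main omission is the sex of the larvae. Minute losers occupy substantially less of the pouch in males, and this holds for mitotic recombination clones just as for flip-outs. The separation can be nearly complete. With a male fraction p and sex means M and F, his average is pM + (1 − p)F, so an excess of males among the mutants could produce his entire result.

He should repeat the experiment as follows.

First, sex the larvae before dissection, and either keep one sex or analyse both separately. Any comparison between sexes should use vial mates. Two similarly sized clusters in his existing controls would hint at males below and females above, but only sexed animals can confirm it.

Second, induce mutants and same-sex controls together. His week-apart design confuses genotype with batch variation. He can then compare loser area divided by pouch area.

Third, stain for apoptosis and image the entire epithelium, since apical sections miss basal dying cells. He should score the apoptotic fraction of losers within about two cell diameters (8 µm) of winners, and in clone centres. Border death is reasonably stable across batches and shows no detectable sex difference.

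Fourth, interpret the readouts jointly. Reduced coverage with increased border death would support his claim, whereas unchanged border death would suggest altered growth. The measures can also diverge when apoptosis is inhibited, which need not increase coverage.

If he suspects unequal induction, neutral clones and autosomal hs-FLP are the checks. The sex gap should be absent in the former and persist with the latter. Any follow-up with Xrp1 knockdown or heterozygotes still needs sexing.

Finally, the evidence for this gap comes from a single laboratory, so he should measure it in his system. Its mechanism is unknown, and he should neither call it stronger male competition nor assume it in other tissues or competition types.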